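Anyone digesting blood plasma with a protease might assume that poorer cleavage at high loading comes from too much protein. In fact, small solutes in the plasma, possibly salts, are responsible, and dialysis removes the trend.

PCR testing of sheep nasal swabs misleads similarly. A negative suggests that no mycoplasma is present, yet tenfold dilution can turn it positive by relieving inhibition, possibly from background DNA. In both cases, accompanying material restrains the reaction.

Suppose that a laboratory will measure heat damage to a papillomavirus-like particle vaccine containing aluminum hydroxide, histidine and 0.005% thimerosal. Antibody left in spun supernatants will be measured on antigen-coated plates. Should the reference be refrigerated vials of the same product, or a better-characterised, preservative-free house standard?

The options differ in whether the reference shares the sample's other contents, which matters whenever those can inhibit detection. Like the plasma solutes, thimerosal stays dissolved and enters the reaction. In the corresponding poliovirus-like particle assay, it can reduce the maximum signal and change the slope, probably by affecting coating antigen or antibody. Should that happen here, the house standard could flatter the vaccine, because competitive assays interpret weaker signal as more antigen.

Choose the same product, thimerosal included, kept at 4 °C. Matching takes the place of dialysis. Dilute it alongside heated samples, apply its plateaus and slope, and calculate 100 × reference EC50/sample EC50. Since this antigen and adjuvant are unverified, compare both unheated references, and accept the house standard only if their curves coincide.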